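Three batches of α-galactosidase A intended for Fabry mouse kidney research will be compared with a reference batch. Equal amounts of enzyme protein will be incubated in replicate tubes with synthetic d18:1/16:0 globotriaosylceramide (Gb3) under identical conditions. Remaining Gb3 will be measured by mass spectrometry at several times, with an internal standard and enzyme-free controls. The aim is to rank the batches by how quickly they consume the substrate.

The readout will be total substrate loss. Separating Gb3 by hydroxylation matters in kidney from enzyme-treated male Fabry mice, where species with extra hydroxyls persist and make treatment totals look alike. These tubes will contain one defined species with no extra hydroxyl, so no hydroxylated pool can contribute to the measurement.

Gb3 in each tube will be quantified against the internal standard. At each sampling time, percentage loss will be calculated as 100 × (1 − Gb3 with enzyme ÷ Gb3 in the matched enzyme-free control).

The amount consumed will be plotted against time, and a slope will be fitted to the early, linear portion. Later points will be left out of the fit, because batches of different activity converge as the substrate runs out. Each slope will be divided by the amount of enzyme protein and reported relative to the reference batch, with uncertainty estimated from the replicates.

The conclusions will concern activity in this assay. The batches will be ranked on their rates of total Gb3 loss, with no class split.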